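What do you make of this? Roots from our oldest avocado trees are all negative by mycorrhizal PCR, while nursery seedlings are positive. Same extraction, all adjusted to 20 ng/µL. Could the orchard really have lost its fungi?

Probably not. I'd suspect PCR inhibition, because old avocado roots are rich in tannins, and matching DNA concentrations doesn't match purity. Tannins also inflate absorbance readings, so you may have overdiluted.

Run orchard extracts undiluted, 1:10 and 1:100 with 0.4 µg/µL BSA, and spike one into a positive seedling reaction. If it kills that band, use dilution, an inhibitor removal column or re-extraction with a bead-beating soil kit that removes inhibitors. CTAB can fail on such roots even with PVP. Try the kit on a few samples and judge by PCR, since extracts with awful absorbance ratios can still amplify.

If the spike works and a plant gene amplifies, you may have sampled woody roots with little fungus, so collect fine, pale feeder roots from under the litter. Your primers could also miss the orchard's arbuscular fungi, which a broader nested PCR would address.

Before concluding they're gone, clear feeder roots in 10% KOH, stain them and look for arbuscules. Heavy phosphorus fertilization can reduce colonization, but complete loss would be surprising.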